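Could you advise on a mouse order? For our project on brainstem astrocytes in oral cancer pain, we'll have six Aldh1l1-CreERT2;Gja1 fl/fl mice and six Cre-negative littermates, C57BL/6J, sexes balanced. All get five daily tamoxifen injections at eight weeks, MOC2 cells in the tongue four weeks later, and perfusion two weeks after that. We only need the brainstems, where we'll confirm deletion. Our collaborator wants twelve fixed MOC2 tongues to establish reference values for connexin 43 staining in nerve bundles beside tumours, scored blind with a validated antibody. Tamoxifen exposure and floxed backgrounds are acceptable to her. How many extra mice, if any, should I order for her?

Your twelve mice will already carry the right tumour in the right place, so the question is whether all their tongues can stand for ordinary tumour-bearing tissue. Taking the brainstem leaves the tongue intact, and perfusion should suit her request for fixed material. Tamoxifen and the floxed allele are no obstacle either, since she accepts both and six weeks separate the injections from collection. That makes the six Cre-negative tongues suitable.

The other six depend on where the driver acts. Aldh1l1 is used as an astrocyte marker, but its expression extends outside the central nervous system, including to peripheral glia such as the satellite cells of sensory ganglia. Systemic tamoxifen reaches those tissues, and I would not assume that Schwann cells in the lingual nerve branches escape recombination. Any deletion would be permanent and inherited by cells that multiply around the tumour. Because Gja1 encodes connexin 43, you could be removing the very protein she wants to measure from some of the cells she is scoring.

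Perineurial cells may well keep their signal, but that would only make a partial loss harder to notice. Confirming deletion in the brainstem says nothing about the tongue, and blind scoring with a good antibody would faithfully record a lowered value. Nor would comparing the genotypes settle it, because six against six could easily miss a moderate difference. For reference values, half the sample being shifted would distort both the mean and the range.

I would order six extra mice, three of each sex, and give her their tongues together with those from your six Cre-negatives. Use Cre-negative floxed animals from the same colony if available, otherwise C57BL/6J, and put them through the same tamoxifen, implantation and perfusion schedule so that the twelve can be pooled. I am unsure how much recombination actually occurs in these nerve bundles, but confident that the risk is enough to keep Cre-positive tissue out of her reference set.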